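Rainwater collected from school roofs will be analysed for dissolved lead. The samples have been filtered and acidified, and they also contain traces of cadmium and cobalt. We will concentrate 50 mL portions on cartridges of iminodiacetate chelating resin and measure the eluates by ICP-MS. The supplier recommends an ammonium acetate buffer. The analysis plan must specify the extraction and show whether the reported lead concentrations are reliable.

The usual first choice is to follow the supplier's buffer recommendation and judge the extraction by blanks and spike recovery. That is the right choice here.

Recovery becomes misleading when it is offered as proof that a DNA aptamer recognises lead. In dilute buffer, DNA retains divalent metals regardless of sequence, so that work calls for a medium such as magnesium chloride and a control DNA cartridge. Our resin contains no DNA. Its iminodiacetate groups are meant to collect many metals, and the spectrometer distinguishes lead from cadmium and cobalt by mass. We will therefore proceed normally.

1. We will clean each cartridge with 2 M nitric acid, rinse it with ultrapure water, and condition it with ammonium acetate until the effluent is near pH 5.5.
2. We will buffer each 50 mL portion to the same pH immediately before loading it at the recommended flow rate.
3. We will rinse with the buffer and then water, using the supplier's volumes.
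4. We will elute with 5 mL of 2 M nitric acid and make up to 10 mL. During validation, a second elution will show whether release is complete.
5. We will measure lead against acid-matched standards with an internal standard, summing masses 206, 207 and 208.
6. We will calculate the original concentration as blank-corrected eluate concentration × 10 mL / 50 mL.
7. Each batch will include a procedural blank, a duplicate, a reference water and a spiked sample. Spike recovery will be 100 × (spiked result − unspiked result) / concentration added.

We will accept batches with recovery between 90% and 110%, a blank below the reporting limit, and a reference result within its acceptance range. If recovery is low, we will check the loading pH and analyse the flow-through for breakthrough before repeating the batch.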